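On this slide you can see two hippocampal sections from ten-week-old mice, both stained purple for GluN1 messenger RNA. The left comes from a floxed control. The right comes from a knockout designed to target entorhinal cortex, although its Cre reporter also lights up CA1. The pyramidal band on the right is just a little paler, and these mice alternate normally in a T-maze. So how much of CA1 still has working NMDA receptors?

Patch the neurons one at a time and count them. Each cell either recombines or escapes, and that purple precipitate is a nonlinear readout in which expressing cells probably hide their empty neighbors. You could lose currents in about half and still see this picture, with the remainder getting the mouse through the maze. That figure rests on limited evidence, so every line needs its own count.

Take several knockouts and floxed controls at ten weeks. Clamp near −77 millivolts, leave out magnesium, and include 15 micromolar glycine and GABA blockers. Once you see clear spontaneous events, add 20 micromolar NBQX. If slow events persist and 50 micromolar D-AP5 abolishes them, the cell has synaptic NMDA receptors. If there were only fast events and NBQX removes them, score it negative. Essentially all your control cells should be positive.

Report the negative fraction with an exact binomial interval and the animal count, allowing for cells that share a mouse. Keep the individual scores, because averaging makes patchy loss look like uniform weakening.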